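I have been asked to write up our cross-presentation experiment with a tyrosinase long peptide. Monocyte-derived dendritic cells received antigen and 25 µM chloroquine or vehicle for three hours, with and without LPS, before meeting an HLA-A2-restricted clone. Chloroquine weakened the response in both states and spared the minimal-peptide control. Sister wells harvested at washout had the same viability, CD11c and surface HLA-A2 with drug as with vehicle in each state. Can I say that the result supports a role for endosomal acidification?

I would hesitate if the drug might have lowered surface MHC-I. Chloroquine can do that, and abundant minimal peptide can hide the loss. Here, though, HLA-A2 was measured after the same exposure, in both activation states, and it held steady. A shortage of HLA-A2 therefore does not explain the weaker response. TLR4 stimulation can change the processing route, but each state already has its own comparison.

The usual reading stands. I will write that presentation is chloroquine-sensitive with and without LPS, supporting a role for endosomal acidification.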